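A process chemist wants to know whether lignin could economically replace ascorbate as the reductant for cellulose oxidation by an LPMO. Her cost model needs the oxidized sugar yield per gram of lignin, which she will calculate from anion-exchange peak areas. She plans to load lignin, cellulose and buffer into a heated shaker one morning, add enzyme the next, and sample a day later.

Oxidized sugar peaks arise when reduced enzyme cleaves cellulose, and lignin apparently supplies the electrons through soluble phenolics that it replenishes poorly. Yield therefore reflects the mixture's history as well as lignin mass. A warm day's wait can lower it, for unresolved reasons, even with nothing discarded. Since donor cost per product equals lignin price divided by yield per gram, waiting could inflate her estimate.

She should therefore combine dry lignin, cellulose, buffer and enzyme at once. Evidence is sparse and differs among labs, so she should check both schedules in replicate.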